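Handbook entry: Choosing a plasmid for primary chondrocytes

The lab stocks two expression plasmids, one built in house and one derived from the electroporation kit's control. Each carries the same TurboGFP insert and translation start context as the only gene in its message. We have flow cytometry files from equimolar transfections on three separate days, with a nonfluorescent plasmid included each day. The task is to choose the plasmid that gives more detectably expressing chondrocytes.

1. Read the reporter annotations on both maps. A kit control can look misleadingly good when it encodes a different GFP, since even a close relative may lift more cells above background. Here both plasmids have the same insert, start context and position, so compare them directly without recloning.
2. Gate live single cells and set the positive threshold using that day's nonfluorescent sample. This accounts for the autofluorescence of cells that have been through transfection.
3. Record percent positive and fluorescence intensity for each plasmid. Together they show how many cells express detectably and how strongly they do so.
4. Divide the house plasmid's values by the kit-derived plasmid's values within each day. Passage, density and reagents can shift results about twofold between sessions.
5. Choose the plasmid that consistently scores higher, or either one if they tie. A reproducible gap here belongs to the vectors.
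6. Report the outcome as a difference in detectable expression. Stronger expression also raises the percentage, so a claim about DNA delivery would require a separate uptake measurement.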